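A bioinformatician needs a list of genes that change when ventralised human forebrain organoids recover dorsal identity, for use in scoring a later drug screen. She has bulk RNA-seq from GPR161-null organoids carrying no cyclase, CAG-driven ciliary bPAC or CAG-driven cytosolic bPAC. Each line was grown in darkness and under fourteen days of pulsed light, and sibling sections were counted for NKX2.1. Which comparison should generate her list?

Begin with the mixture that was sequenced. If a fraction f of cells is ventral, a gene's expression is approximately fV + (1 − f)D, where V and D are its ventral and dorsal levels.

Let light reduce f by a in the ciliary line and by b in the cytosolic line. With equal dark baselines, the obvious contrast, lit ciliary minus lit cytosolic, equals (a − b)(D − V). This recovers the full rescue signal only when b is zero.

In these organoids, however, prolonged cAMP elevation dorsalises from either compartment, just as forskolin does. She should therefore take b to be substantial unless specificity has been shown at this dose and duration. Her fate genes would largely cancel.

Lit minus dark within each line instead gives a(D − V) and b(D − V). She should build the list from these contrasts, subtracting the parent's light response and checking dark lines against the parent for leak. Evidence on the relative sizes of a and b is sparse, so she should estimate both from the sibling counts.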